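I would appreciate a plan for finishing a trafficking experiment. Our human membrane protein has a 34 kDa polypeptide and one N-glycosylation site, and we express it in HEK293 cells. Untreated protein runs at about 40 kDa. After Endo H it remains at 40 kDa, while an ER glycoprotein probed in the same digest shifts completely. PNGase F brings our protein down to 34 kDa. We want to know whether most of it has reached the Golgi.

Your result supports passage through the Golgi, and the standard sensitivity assay is all you need.

A complication arises when Endo H actually cuts a protein's glycan. It leaves one GlcNAc, which can keep a small membrane protein slightly above the PNGase F product. Anyone trying to distinguish one sugar from none must then check whether those products separate on their gel. Your protein stays at the untreated position even though the internal control was digested. Its glycan was not cut, so there is no stub to account for, and the large gap reflects an intact, resistant glycan.

Finish the experiment in the ordinary way.

1. Prepare lysates from independent cultures and denature them under the conditions that already worked.
2. Divide each into mock, Endo H and PNGase F reactions, using the recommended buffers. Include nonionic detergent in the PNGase F reaction so that SDS does not inhibit it.
3. Incubate the portions for the same time, run equal amounts together, and collect an unsaturated image.
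4. Probe the ER glycoprotein each time. Its complete shift shows that resistance in your protein is not simply a failed reaction.
5. In the Endo H lane, subtract background and measure the signal at 40 kDa and any signal near 34 kDa. Calculate the resistant fraction as upper/(upper + lower). Check the mock lane for any lower band that was present before digestion.
6. Report the fraction for each culture, and show the PNGase F lane as evidence that the upper band is N-glycosylated.

You can conclude that most of the detectable protein has undergone the processing associated with the medial Golgi. Resistance does not establish that it has arrived at the plasma membrane, so add surface biotinylation or staining of intact cells if you later want to make that claim.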